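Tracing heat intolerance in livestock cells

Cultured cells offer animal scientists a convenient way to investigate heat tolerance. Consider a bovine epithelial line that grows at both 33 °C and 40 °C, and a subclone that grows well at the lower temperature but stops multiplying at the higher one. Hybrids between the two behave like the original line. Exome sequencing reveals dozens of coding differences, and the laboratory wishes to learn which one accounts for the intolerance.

Two explanations deserve attention. Warming may disable an altered protein that the cell always needs. Alternatively, warming may make the cell depend on a protein that it otherwise manages without, so that complete loss of the gene is harmless in the cool incubator. The familiar search for destabilizing substitutions in essential genes serves only the first explanation. It discards null alleles, and it relies on essentiality scores usually obtained at 37 °C, although a requirement can emerge just two degrees higher.

Begin at the microscope. Grow the cells for roughly a day at each temperature, stain for DNA, tubulin and actin, and decide what goes wrong. Large cells with several nuclei, for example, suggest failed cytokinesis.

Next, list the homozygous or hemizygous variants unique to the subclone. Keep stops, frameshifts and canonical splice changes wherever they fall, as well as substitutions and in-frame indels. Shorten this list by asking which genes serve the affected process or an adjacent one. Never mark a gene down for being dispensable at 37 °C. Trust annotation less if the arrest has no distinctive features, and favor genes also altered in independent mutants. A paralog may be unable to substitute, and a missense protein that looks normal in routine assays may still be responsible.

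Assemble a cDNA panel representing both explanations: conserved substitutions in essential genes, and truncating or damaging changes in any gene. Start with the strongest functional matches from each, then share out the remaining places. Look for recovery of growth and shape with the normal cDNA but not the mutant version, and check whether the subclone contains the protein at 33 °C.

Finally, disrupt the gene in the original line, isolating clones at 33 °C, and compare them at 33, 37 and 40 °C. Heat sensitivity that re-expression cures demonstrates a temperature-dependent requirement.

Evidence for this mechanism in mammalian cells is limited, thresholds may vary with cell type, and many classical mutants do have heat-labile proteins. The procedure applies only to recessive traits.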